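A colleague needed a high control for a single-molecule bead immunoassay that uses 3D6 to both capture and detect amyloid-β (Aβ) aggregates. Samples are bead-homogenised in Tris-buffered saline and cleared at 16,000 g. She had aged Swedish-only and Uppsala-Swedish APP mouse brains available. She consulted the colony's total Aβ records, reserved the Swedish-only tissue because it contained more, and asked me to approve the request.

I would pilot the Uppsala-Swedish tissue first. Total Aβ includes dense plaque cores, which mostly sediment before the instrument sees them. Uppsala-Swedish plaques are diffuse, and homogenisation probably releases fragments that stay suspended at 16,000 g. That line can therefore give the most signal despite having less total Aβ and fewer small oligomers. At 100,000 g the order can reverse, so plaque compactness and spin force must be considered together. The evidence is limited, so she should run dilutions from both lines after each spin on her own instrument.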